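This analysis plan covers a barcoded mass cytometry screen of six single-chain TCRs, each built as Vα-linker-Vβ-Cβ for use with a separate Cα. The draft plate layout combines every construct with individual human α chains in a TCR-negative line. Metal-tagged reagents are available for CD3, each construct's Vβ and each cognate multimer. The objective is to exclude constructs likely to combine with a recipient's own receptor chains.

Base exclusion on wells that also contain competing full-length β and Cα, because a solitary α rescues nearly any such construct, whatever the detector. Use a nonparental β of another Vβ family. Read construct Vβ in wells with α and β, and multimer once Cα is added. Include CDR3α point mutants verified to express without binding, and score binding restored by parental α as Vα replacement. Flag constructs whose replacement under competition exceeds mutant-plus-Cα background beyond replicate variation. No cutoff is validated, so confirm flags in primary T cells.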